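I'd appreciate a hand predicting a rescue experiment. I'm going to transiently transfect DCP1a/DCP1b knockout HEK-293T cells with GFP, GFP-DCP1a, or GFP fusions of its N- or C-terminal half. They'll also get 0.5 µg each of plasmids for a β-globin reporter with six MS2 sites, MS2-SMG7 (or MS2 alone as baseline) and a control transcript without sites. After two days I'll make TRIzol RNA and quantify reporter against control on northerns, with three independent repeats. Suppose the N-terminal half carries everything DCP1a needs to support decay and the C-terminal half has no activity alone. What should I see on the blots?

I first want to check what this assay relies on. Tethering is normally done in cells with intact decay machinery, where a targeted transcript disappears quickly and leaves few intermediates. These knockouts lack that property. SMG7 promotes both deadenylation and decapping, so with decapping impaired, the reporter can lose its tail while its body persists. That would mislead me if the RNA were selected on oligo(dT), but TRIzol recovers it regardless of tail length, and a probe against the body will detect it. I just need to count the faster-migrating material too.

Could decay from the 3′ end clear the reporter anyway and leave nothing to rescue? It would have to nearly match the decapping route in speed. Tethered SMG7 relies substantially on decapping and XRN1, so I expect some residual decay in the knockout, but still a useful window.

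I also wonder whether the fusions will accumulate to different levels. To change the pattern, the N-terminal half would have to fall below the amount needed for activity. Transient expression in 293T cells usually far exceeds endogenous levels, and this half contains the independently folding EVH1 domain, so differences of a few fold are unlikely to matter. An anti-GFP blot will confirm that, and show that an inactive C-terminal half is actually present.

So I expect the N-terminal half to rescue like full-length DCP1a, and the C-terminal half to look like GFP. With MS2 alone, the reporter should be strong in all four conditions, and I would set each reporter-to-control ratio to 100%. With MS2-SMG7, the GFP and C-terminal lanes should retain substantial reporter, probably as a slightly faster, deadenylated band. In the full-length and N-terminal lanes, that band should largely disappear and the ratio should drop to a similarly low value. The control transcript should stay roughly constant throughout.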